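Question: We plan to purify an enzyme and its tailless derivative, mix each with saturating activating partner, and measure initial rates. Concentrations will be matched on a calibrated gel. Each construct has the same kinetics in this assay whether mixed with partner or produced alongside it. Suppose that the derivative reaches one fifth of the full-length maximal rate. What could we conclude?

Model answer: Unequal enzyme loading is the obvious worry, but the calibrated gel deals with that.

A fragment is also being tested after isolation, and molecules deprived of their usual contacts can look misleadingly weak. Some antibody fragments, for example, recognise a receptor on cells only when a drug completes their binding site. For a truncated enzyme, the danger is that added partner binds without restoring the activity that co-expression would preserve, probably through chaperoning.

That explanation requires the preparation route to affect the truncation's activity. Here the routes agree for the derivative itself, as well as for full length, so mixing is suitable. Proceed as planned, and conclude that the tail is unnecessary for catalysis in vitro but raises the maximal rate about fivefold under these conditions.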